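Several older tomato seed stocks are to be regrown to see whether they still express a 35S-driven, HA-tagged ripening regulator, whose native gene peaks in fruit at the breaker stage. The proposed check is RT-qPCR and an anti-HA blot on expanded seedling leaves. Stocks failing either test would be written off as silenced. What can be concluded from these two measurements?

The natural first move is to equate no band with no expression. But a band reflects synthesis minus destruction. Wheat leaves overexpressing tagged PLATZ1 make it yet blot blank, partly through proteasomal destruction, while apices and young stems give bands. My own suspicion is that it survives longer there. Should tomato behave similarly, two tests follow. Change the tissue, by blotting breaker fruit beside nontransgenic fruit. Then slow destruction, by blotting the stock's leaf protoplasts after two and four hours with 50 µM MG132 or DMSO alone. Retain every transcript-rich stock until both are done.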